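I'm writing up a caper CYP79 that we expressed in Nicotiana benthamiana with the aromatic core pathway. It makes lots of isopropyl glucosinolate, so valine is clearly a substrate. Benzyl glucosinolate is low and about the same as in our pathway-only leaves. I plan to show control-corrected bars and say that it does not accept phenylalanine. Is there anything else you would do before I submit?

Call phenylalanine unresolved for now. An active CYP79 can abolish the host's benzyl background, so your peak could be entirely enzyme-derived, and correction would erase it.

Repeat at matched strain doses, adding CYP79D2 as an active control that does not use phenylalanine. Plot unsubtracted values beside both controls, with detection limits. If comparably active CYP79D2 removes benzyl while your enzyme retains it, suspect weak activity. Evidence for such suppression is limited, so confirm oxime formation in microsomes given only phenylalanine. Try the aliphatic core too, because profiles depend on the accompanying pathway.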